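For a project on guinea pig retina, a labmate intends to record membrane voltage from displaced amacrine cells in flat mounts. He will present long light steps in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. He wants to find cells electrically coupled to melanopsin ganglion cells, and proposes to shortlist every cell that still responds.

His shortlist could include cells driven by rods or cones. In mouse R-type ganglion cells, these drugs leave a sustained OFF-driven hyperpolarization, most of which 1 μM ACET removes. Results are mixed across labs and the leak is unestablished in his cells, so he should check.

After ten further minutes in the blockers, he should compare voltage responses before and after 1 μM ACET, keeping some cells without it equally long. If ACET specifically removes a component, he should screen with all four drugs. If it changes nothing, he should keep three and test the responders for coupling.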